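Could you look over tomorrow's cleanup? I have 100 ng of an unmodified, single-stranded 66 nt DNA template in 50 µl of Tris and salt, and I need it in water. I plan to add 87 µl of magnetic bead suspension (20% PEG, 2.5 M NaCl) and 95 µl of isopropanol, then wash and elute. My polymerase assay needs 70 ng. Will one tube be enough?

The usual approach assumes that plenty of isopropanol captures an oligo, which fails for short strands: around 40% isopropanol, most DNA under 40 nt stays in the supernatant. Your template is 66 nt, however, and binds almost completely at the 41% isopropanol and 7.5% PEG that your volumes give. Go ahead as planned. Mix, let the DNA bind, collect the beads, wash and elute in water. One tube should comfortably supply 70 ng, which you can confirm with your normal fluorometer reading before the assay.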